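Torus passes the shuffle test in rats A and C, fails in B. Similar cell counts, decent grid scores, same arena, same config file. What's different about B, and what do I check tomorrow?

My best bet is that B's cells span two modules, which grid scores wouldn't reveal. First thing tomorrow, I'd plot spacing against orientation for all three rats and rerun B on its largest cluster.

If B is one module, I'd check for larger spacing or clumped phases, which leave the torus poorly sampled, then compare firing rates, running time and coverage. Cutting A down to B's cell count, spike count and duration shows whether B simply needs more data.

Then I'd inspect B's shuffles. Unusually long shuffled bars suggest outliers or a few dominant cells, while short real bars could reflect drift or duplicate units, so I'd remove duplicates and compare session halves. If matched A fails too, B is inconclusive, and pairwise correlation against phase offset is the fallback.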